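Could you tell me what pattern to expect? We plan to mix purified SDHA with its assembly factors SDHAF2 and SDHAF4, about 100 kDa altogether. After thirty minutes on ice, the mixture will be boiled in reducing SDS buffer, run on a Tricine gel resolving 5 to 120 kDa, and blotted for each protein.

Losing the 10 kDa SDHAF4 off the bottom is no concern with that gel range. You will be naming species by position, though, and different forms that travel together get counted as one. Histone H1 with its tip clipped off, for instance, can pass for the intact protein.

On native gels, SDHAF4 oligomers can run alongside SDHA–SDHAF2 and mimic a three-protein complex, while the real one runs higher. Laboratories differ on those positions, so anyone assigning native bands should check them against purified complexes and single components.

That confusion requires assemblies that survive into the gel, and boiling in reducing SDS takes these apart. Read your blot against ordinary markers. Expect SDHA near 70 kDa and each factor far below it, near its own monomer size.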